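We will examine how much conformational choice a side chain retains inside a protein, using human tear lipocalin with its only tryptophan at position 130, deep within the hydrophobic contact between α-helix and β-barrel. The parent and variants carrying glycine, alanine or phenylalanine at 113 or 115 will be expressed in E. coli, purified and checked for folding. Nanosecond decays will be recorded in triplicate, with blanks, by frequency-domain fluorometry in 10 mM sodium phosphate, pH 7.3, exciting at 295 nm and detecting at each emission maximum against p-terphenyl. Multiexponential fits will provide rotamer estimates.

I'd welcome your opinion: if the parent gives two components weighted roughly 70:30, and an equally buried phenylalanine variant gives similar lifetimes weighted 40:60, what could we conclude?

Let's start with what sets a tryptophan lifetime: mostly its proximity and orientation to quenchers, including backbone carbonyls. Rotamers that exchange slowly relative to emission give separate lifetimes, with amplitudes roughly tracking their populations. Phenylalanine is neither excited at 295 nm nor an effective quencher, and tyrosine contributes little.

Suppose the rotamers hadn't redistributed at all. Could we still see this change? Relaxation around a single rotamer can give multiexponential decay, with weights that depend on detection wavelength. But equal burial implies similar emission maxima, and a changed environment would usually move the lifetimes too. A 30-point exchange at similar lifetimes fits less well, although a neighbouring quencher switching between two positions could mimic it.

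Could the extra component be misfolded protein? We would need roughly a third or more of the sample to change state, which should show in the folding check and as red-shifted emission. That is unlikely for a folded, equally buried variant.

We also need the weights to be pre-exponential amplitudes. Intensity fractions overrepresent the longer lifetime, so we would divide each by its lifetime and renormalise. That changes the percentages but preserves the direction of the shift.

We can reasonably conclude that phenylalanine shifts the balance between two similar local states, most likely Trp130 rotamers, so the side chain retains conformational choice despite burial. The population ratio changes 3.5-fold, roughly 3 kJ/mol at room temperature. The decays alone don't identify the torsion angles or exclude further rotamers with overlapping lifetimes.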